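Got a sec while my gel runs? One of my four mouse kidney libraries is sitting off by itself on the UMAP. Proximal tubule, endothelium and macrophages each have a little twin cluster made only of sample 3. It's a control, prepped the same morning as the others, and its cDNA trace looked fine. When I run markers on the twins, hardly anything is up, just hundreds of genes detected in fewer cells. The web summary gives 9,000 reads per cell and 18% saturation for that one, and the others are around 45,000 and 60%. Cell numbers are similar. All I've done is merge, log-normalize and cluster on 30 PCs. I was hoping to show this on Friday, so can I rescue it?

Yes, sample 3 just looks undersequenced. It has a fifth of the reads, and twins defined by missing genes are what shallow depth produces. Log-normalization can't correct those extra zeros, but 18% saturation means there is plenty left to sequence.

For Friday, downsample the other three to match. Run cellranger aggr with its default depth normalization, or use DropletUtils downsampleReads on their molecule_info.h5 files with prop = 0.2. Check that median UMIs are now similar within each cell type, then renormalize and recluster. If the twins merge, you have both your diagnosis and your figure, and the major kidney cell types should still resolve.

If some separation remains, run Harmony on sample. You can also use it on the full counts if downsampling costs you rare populations, but it only fixes the embedding, so hold off on differential expression with those unequal counts. Check too that your minimum gene cutoff isn't discarding good cells from sample 3.

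The lasting fix is another 36,000 or so reads per cell from the same library, with both runs' FASTQs passed to cellranger count together. Email the core today and ask them to requantify it first, since it was probably underloaded in the pool. Have them check the undetermined reads too, in case an index error left yours there.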